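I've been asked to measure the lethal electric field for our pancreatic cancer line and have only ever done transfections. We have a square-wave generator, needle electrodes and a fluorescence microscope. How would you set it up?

I'd pulse a monolayer and match the dead zone's edge to a field model.

1. Fix two needles about 3 mm apart, touching the dish, in a consistent depth of buffer over confluent cells. Try a 1.2 mm cathode and 0.5 mm anode, since thin cathodes can collect field-distorting bubbles at 100 µs or longer.
2. Start with 80 pulses of 100 µs at 1 Hz and 300 V, plus a sham. Adjust until the lesion surrounds both needles, checking delivered voltage and heating.
3. Return to medium for 2 to 4 hours, then stain with calcein AM and propidium iodide. Immediate staining counts cells that would recover, while overnight detachment and regrowth can shrink the lesion, inflating the threshold.
4. Model your geometry in COMSOL or FEMM. The field at the lesion's edge beside the anode is your threshold.

Bubbling and timing vary between setups, so watch your strongest train for gas and compare wells stained at 24 hours, choosing whichever time gives larger lesions.

Run triplicates on three days and report V/cm with the pulse settings. If modelling is impractical, a cuvette voltage series works, though suspension thresholds can differ.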